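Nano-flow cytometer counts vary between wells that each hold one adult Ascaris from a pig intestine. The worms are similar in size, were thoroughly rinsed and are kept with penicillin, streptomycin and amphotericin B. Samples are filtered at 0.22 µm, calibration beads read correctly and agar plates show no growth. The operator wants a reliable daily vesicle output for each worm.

Rule out mycoplasma before blaming differences between worms. It can withstand this treatment, cross the filter and register as vesicle-sized events, while routine plates and endotoxin tests miss it. Run mycoplasma PCR on saved medium. Restart with ciprofloxacin added to the existing drugs, using 10 µg/mL for washing and 5 µg/mL in culture, including every daily change. Accept a day's counts only when both PCR and plating are negative. The drug's effect on vesicle release is unestablished, so check it against wells lacking ciprofloxacin. Further purification is no dependable remedy.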